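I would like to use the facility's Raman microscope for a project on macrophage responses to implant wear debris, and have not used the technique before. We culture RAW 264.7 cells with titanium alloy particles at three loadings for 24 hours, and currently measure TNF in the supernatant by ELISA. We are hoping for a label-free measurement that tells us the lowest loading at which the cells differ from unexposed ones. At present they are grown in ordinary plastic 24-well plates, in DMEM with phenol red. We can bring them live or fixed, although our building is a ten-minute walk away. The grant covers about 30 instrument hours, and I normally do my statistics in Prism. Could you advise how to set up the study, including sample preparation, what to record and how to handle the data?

I would measure fixed cells, which travel well, from four independent experiments.

1. Grow cells on calcium fluoride discs in your usual wells, since plastic swamps the signal. Include unexposed and LPS controls, keeping supernatants for ELISA.
2. Fix in 4% formaldehyde for 15 minutes, rinse away phenol red and measure in PBS.
3. Spend four hours piloting with staff, starting at 785 nm, 30 mW and 10 seconds with a water-dipping objective. Avoid particles, which can heat.
4. Record three cytoplasmic spectra (600 to 1800 cm⁻¹) from 25 cells per condition per experiment, randomising condition order. Include background and particle-only spectra.
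5. Despike, subtract backgrounds and baselines, then export lipid/protein ratios (1445/1003 cm⁻¹). Ask staff for PCA to catch other changes.
6. In Prism, analyse experiment means by repeated-measures ANOVA with Dunnett's test to find the lowest loading detectably different from unexposed.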